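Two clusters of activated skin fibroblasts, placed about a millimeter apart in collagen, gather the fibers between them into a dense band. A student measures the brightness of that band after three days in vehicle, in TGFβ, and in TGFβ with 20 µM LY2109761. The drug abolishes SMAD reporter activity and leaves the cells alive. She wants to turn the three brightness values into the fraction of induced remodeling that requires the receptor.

A direct calculation could return zero even if the whole response requires the receptor. To see why, call the vehicle signal C and the TGFβ signal T. Suppose dose x blocks a fraction b(x) of their difference while contributing remodeling of its own, s(x). In a simple additive approximation, the treated signal is

D = C + (1 − b)(T − C) + s.

Measured inhibition is therefore

(T − D)/(T − C) = b − s/(T − C).

This equals b only when s is negligible. At 20 µM, LY2109761 can drive enough MEK–ERK-dependent remodeling to cancel the entire blockade. Neither the SMAD reporter nor viability measures s.

Two additions follow. First, omit TGFβ, because any excess of drug-only signal over C exposes s. Additivity is unproven, so use this to reject doses instead of subtracting it. Second, dilute threefold from 20 to about 0.25 µM at constant DMSO. Blockade appears at lower doses than stimulation, making D trace a U.

Report inhibition at the lowest nontoxic dose that silences SMAD and reduces remodeling without raising ERK phosphorylation. Expect roughly 2 µM, but verify this, since the evidence comes from one culture system.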